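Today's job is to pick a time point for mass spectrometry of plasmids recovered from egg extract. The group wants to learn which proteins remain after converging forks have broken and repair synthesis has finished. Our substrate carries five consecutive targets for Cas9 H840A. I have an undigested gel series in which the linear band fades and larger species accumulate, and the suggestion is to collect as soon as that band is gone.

This substrate may never supply finished products. Stacked Cas9 targets can prevent completion even while broken molecules become larger species, so I could end up cataloguing stalled intermediates.

Any nick suits our question. I will alternate five same-strand Nb.BsmI sites with six tet operators, nick, and gel-purify away the enzyme. Tet repressor, prebound for an hour and added to the extract, will inhibit resealing. I will book the collection for when the normalized nick-spanning fragment approaches the repressor-free control, after confirming that early collapse was efficient.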